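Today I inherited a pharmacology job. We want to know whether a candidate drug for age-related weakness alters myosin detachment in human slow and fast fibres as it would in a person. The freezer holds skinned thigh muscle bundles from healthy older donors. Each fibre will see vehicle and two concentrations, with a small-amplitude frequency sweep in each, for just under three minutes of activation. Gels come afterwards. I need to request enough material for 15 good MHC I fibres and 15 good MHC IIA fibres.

I should run this at 37°C and request material for about 50 fibres, plus spares for dissection breakages. It is tempting to assume that most IIA fibres will fail when warm, but that could overstate losses tenfold. With secure ends and almost no movement, I can expect to lose about one in twenty of either type. A cooler assay might also misrepresent the drug, since effects on kinetics can change direction with temperature.

That survival depends on adopting the preparation as a whole. I will clip onto glutaraldehyde-fixed ends, use solutions with ATP regeneration and dithiothreitol, and give one maximal contraction at 15°C. Then I will warm the relaxed fibre and keep oscillations to 0.05% of its length. Poor fits and tension losses above 10% will be excluded.

Slow fibres, at around 35%, set the total. Allowing a cautious 12% loss gives 15/(0.88 × 0.35), which rounds up to 49.

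The supporting evidence is narrow and says nothing about this compound, so I will compare rundown across types and concentrations in the first batches.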